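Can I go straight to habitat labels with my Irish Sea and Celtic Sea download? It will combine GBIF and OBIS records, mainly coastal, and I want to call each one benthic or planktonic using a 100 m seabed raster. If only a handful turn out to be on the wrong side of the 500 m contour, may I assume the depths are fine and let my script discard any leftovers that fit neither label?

Your contour can only catch records reported deeper than 500 m, and yours are mainly coastal. In pooled data from northern European seas it rejects very few, yet about half of the records with a depth lie beneath their pixel's seabed. Those would be your "leftovers". Results vary from lab to lab, so count known bottom-dwelling and other taxa in a random sample, before and after the raster comparison, allowing for depth accuracy. Report contour and pixel losses separately, and have the script flag the leftovers, without habitat labels, instead of discarding them.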